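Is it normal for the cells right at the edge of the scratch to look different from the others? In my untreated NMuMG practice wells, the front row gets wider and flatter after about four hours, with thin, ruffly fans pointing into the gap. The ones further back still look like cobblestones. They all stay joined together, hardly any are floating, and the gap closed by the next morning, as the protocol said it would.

Yes, that's just what healthy collective migration looks like.

- The ruffly fans are lamellipodia, the actin-driven protrusions that cells crawl with.
- The front row flattens because it has free space to spread into, while the crowded cells behind stay cobblestoned.
- An intact sheet with few floaters suggests that you scratched cleanly.

Since your gap closes overnight, photograph the next practice run at 0, 4, 8 and 12 hours if you can, and choose an endpoint when it's roughly half closed, as fully closed wounds hide differences between treatments. A pen line under the plate, crossing the scratch, will help you find the same spot each time.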